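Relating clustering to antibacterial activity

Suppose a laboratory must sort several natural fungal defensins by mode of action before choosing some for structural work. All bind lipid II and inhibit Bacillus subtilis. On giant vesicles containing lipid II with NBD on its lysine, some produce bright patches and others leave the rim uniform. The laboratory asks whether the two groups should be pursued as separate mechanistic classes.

Repeat the imaging with the dye at the distal end of the lipid tail before assigning any classes. A lysine dye can hide clustering by ligands that engage the pentapeptide, so the groups may differ only in their tolerance of the probe. Even a mobile lysine side chain can belong to a tightly held stem.

Couple NBD-alkyne to omega-azido lipid II by copper-catalysed click chemistry. Electroform DOPC vesicles with about 0.4 mol% purified probe in 300 mM sucrose, add them to each defensin in 300 mM glucose, and image at 488 nm beside untreated vesicles.

Evidence for this interference is narrow, and tail labels could disturb ligands that engage the tail. Therefore, check each assignment by atomic force microscopy on bilayers with and without 1 mol% native lipid II. For remaining negatives, also compare binding to labelled and native lipid II.

Finally, titrate around each minimum inhibitory concentration in 1:1 DOPC/DOPG, with and without 1 mM calcium. Differences that persist justify structural work, although clustering alone does not establish a killing mechanism.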